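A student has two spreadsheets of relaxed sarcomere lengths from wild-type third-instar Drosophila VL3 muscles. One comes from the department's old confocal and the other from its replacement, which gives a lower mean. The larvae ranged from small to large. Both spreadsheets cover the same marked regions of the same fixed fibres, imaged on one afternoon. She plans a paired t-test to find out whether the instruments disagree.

**1. When can larval size create a misleading difference in sarcomere length?**

It can do so when groups contain differently sized animals, as genotypes often do, because sarcomeres lengthen with growth even among third instars. One then compares the same muscle within a common fibre-length window, for example 400–500 µm. Separate groups may also differ in Tubby, which shortens sarcomeres, or in activity, since less contraction can lengthen them. Reports vary between labs, so plot sarcomere length against fibre length when comparing your own genotypes.

**2. Could any of this explain her lower mean?**

No, it could not. Each fibre appears in both spreadsheets, so size, genotype and past activity are identical on the two sides. She needs no window and should keep the small and large larvae alike.

**3. How should she proceed?**

She should run her planned test. She subtracts each old reading from the new one, averages the differences per larva, and calculates t = mean difference/(SD/√n) across the n larvae. If the confidence interval excludes zero, a stage micrometer will show which instrument needs recalibrating.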